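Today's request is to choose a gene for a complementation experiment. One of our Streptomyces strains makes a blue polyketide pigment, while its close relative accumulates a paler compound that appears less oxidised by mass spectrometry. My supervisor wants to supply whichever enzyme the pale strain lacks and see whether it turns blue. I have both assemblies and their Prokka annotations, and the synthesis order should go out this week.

Most people would put both Prokka files through antiSMASH and order the oxygenase found only in the blue strain. But that could buy us a gene the pale strain already has. Unless told otherwise, Prokka sacrifices coding sequences to overlapping RNA calls, even an implausible tRNA facing the other way. antiSMASH won't recover them from an annotated record.

My shortlist must therefore come from the two raw FASTAs, each run with `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. I'll align the clusters by protein similarity and gene arrangement, adding locus tags last by location and strand.

Before spending anything, I'll use tblastn to search the pale genome for each candidate and examine its expected site. If only a tRNA is annotated there, I'll read Prokka's log for an excluded coding sequence. There is too little evidence to guess the odds beforehand.

Confirmed losses and disruptions go to the top of the order. A site beyond a contig end needs more sequence. An intact frame removes the case for absence, although it might still be silent or encode inactive protein.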